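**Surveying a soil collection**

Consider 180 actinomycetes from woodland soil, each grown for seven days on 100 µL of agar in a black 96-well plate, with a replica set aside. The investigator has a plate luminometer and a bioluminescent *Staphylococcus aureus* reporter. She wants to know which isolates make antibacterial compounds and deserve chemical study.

The customary approach is a seeded agar overlay, but it can conceal potent producers. Reporter cells die above the colony yet keep glowing at the wall, apparently because hydrophobic antibiotics move poorly through agar. The luminometer sums the well, and with uninhibited light at least a thousand times background, even 1% remaining can mask a hit.

Add the reporter in broth instead, accepting roughly tenfold less light. Grow it to an OD600 of 0.4, adjust to 5 × 10^7 CFU/mL, dilute 1:100 in nutrient broth and dispense 100 µL per well. Incubate humidified at 30°C, reading at 24 hours and again at 48 for slower producers.

Because nonproducers can dim the reporter by competing with it, a hit must fall to background:

Signal ≤ mean of reporter-free blanks + 4 × their standard deviation.

Validation of this approach is limited, so check that the cutoff separates known nonproducers from a known hydrophobic-antibiotic producer. Screen in triplicate and confirm hits independently from the replica. The assay misses weak producers and cannot rank potency.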